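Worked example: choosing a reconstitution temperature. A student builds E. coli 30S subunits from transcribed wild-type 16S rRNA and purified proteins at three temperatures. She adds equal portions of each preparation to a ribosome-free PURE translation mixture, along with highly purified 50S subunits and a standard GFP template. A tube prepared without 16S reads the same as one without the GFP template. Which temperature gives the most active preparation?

Subtract the blank and compare the fluorescence slopes. Attribution becomes difficult only when native 30S subunits share the tube and can also translate the reporter. One then tests a published orthogonal Shine–Dalgarno (SD) sequence against one's own native ribosomes, because leak varies between laboratories, and considers complementing both the standard strong SD and the anti-SD if it leaks. This student's mixture, however, contains only the small subunits she built, as her blank supports. Her standard reporter is appropriate, and she should choose the temperature giving the steepest slope across replicates.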